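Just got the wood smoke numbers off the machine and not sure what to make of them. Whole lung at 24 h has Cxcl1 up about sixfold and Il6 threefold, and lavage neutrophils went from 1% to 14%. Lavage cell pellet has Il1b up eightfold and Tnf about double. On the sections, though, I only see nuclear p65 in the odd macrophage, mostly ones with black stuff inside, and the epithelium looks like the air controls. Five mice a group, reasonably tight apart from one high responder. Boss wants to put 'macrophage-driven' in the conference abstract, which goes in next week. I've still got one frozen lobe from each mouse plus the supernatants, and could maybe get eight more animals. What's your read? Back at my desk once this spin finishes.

The inflammation looks real, but "macrophage-driven" is premature. The pellet now contains neutrophils, which could explain the Il1b rise, and p65 at 24 h could easily miss an earlier or weaker epithelial response. I'd write "neutrophilic inflammation with nuclear p65 in occasional particle-laden macrophages".

This week, run CXCL1 and TNF ELISAs on the supernatants, score p65 blind in laden versus empty macrophages, and check that the result holds without the high responder, while still reporting it. If probes are handy, Cxcl1 and Tnf RNAscope on your sections would best locate the source. Save the frozen lobes, since homogenate won't.

Use the eight mice at about 2 h, four smoke and four air, for p65 staining and qPCR on sorted macrophages and epithelium. Let the qPCR decide which cells respond, since mildly activated cells may induce chemokines without staining convincingly. Claiming "driven" would ultimately need depletion, for example with clodronate.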